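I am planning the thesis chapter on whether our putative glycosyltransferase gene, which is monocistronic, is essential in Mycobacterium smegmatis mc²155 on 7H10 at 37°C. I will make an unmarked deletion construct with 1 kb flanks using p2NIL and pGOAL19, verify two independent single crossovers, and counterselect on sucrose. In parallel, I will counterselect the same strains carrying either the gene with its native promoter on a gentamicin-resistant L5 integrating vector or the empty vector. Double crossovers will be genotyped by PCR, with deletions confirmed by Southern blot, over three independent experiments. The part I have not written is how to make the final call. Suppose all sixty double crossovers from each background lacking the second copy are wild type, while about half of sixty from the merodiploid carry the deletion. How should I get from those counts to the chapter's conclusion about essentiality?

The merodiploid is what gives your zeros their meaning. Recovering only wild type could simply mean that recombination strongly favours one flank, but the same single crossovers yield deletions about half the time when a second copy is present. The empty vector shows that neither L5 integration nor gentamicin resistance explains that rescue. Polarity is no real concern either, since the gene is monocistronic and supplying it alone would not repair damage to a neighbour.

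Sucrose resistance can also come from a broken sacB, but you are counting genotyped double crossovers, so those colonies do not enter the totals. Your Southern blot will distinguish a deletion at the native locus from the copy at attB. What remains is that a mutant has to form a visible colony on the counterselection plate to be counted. Could a mutant fail that step and still grow well on ordinary 7H10? It must compete with wild-type siblings and then tolerate sucrose, and losing a glycosyltransferase might alter the envelope enough to hinder either. A second copy would rescue such a defect and give exactly your counts. Statistics would establish that recovery differs without telling you why.

The final call therefore needs a test in which the gene is taken away by another route. Transform a confirmed deletion strain carrying the L5 copy with equal amounts of a kanamycin-resistant L5 vector, either empty or carrying the gene. Select only for kanamycin on sucrose-free 7H10 at 37°C, allowing time for slow growers. Identify swaps by loss of gentamicin resistance, and confirm that candidate nulls have no intact copy.

If verified nulls arise readily, the gene is dispensable there. If only the gene-carrying vector swaps in, essentiality is well supported. Until then, report the counts and write only that the deletion was recovered solely in the presence of a second copy.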